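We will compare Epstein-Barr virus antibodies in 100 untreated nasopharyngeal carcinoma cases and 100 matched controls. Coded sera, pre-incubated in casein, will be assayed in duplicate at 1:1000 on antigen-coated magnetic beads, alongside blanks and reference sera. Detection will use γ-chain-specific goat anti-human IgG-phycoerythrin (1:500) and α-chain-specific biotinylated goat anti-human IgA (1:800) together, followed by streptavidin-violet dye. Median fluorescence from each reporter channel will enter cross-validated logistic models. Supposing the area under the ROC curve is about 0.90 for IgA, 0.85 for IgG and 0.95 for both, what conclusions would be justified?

Your interpretation depends on the two channels really reporting different antibody classes. IgG is several times more abundant than IgA in serum, and the gap can be wider for a given antigen, so anti-IgA binding to IgG is the direction that matters. However, heavy-chain-specific reagents avoid the shared light chains, and their cross-reactivity is typically around a percent or less. Even with a tenfold excess of bound IgG, that would add only roughly a tenth to the IgA signal. An IgA channel that mostly copied IgG would also be unlikely to outperform it or add to it. Both secondaries are goat antibodies, so they should not recognise each other, and phycoerythrin and the violet dye are read separately.

IgG could also compete with IgA for antigen on the beads. This requires a substantial fraction of sites to be occupied, which at 1:1000 is most plausible in the highest-titre sera. It might compress some IgA readings, but it is unlikely to create the separation between cases and controls.

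You could reasonably conclude that both antibody classes distinguish untreated nasopharyngeal carcinoma from matched controls well, and that combining them appears to add information. This fits the known association with mucosal IgA responses to the virus. With 100 people per group, each AUC has a 95% interval of roughly ±0.03 to 0.05, so use paired comparisons of the out-of-fold predictions before claiming that IgA beats IgG or that the combination beats IgA. Any antigen selection should also stay within the folds. The results would support a promising diagnostic panel, but would not establish causation, detection before symptoms or screening value. For screening, you would need to fix the model and threshold, then test sensitivity at high specificity in an independent population that includes early-stage disease.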